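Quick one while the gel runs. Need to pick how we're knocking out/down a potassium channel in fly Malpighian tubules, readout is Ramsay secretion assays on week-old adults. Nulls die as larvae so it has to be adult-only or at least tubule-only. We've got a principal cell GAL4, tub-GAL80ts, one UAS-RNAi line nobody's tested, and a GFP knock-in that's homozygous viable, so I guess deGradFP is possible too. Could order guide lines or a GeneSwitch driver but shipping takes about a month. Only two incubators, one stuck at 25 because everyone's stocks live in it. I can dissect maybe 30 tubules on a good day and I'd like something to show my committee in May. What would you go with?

I'd cross the principal cell GAL4 to your RNAi now, at 25°C, without GAL80ts. Tubule-only may well avoid the lethality, and you'll have week-old adults in under three weeks. This assumes the channel is in principal cells, so check your GFP knock-in first.

The untested hairpin is the main risk. Validate it by tubule qPCR, or by loss of GFP with the knock-in crossed in. Order an independent RNAi line today too, as insurance and an off-target control.

Meanwhile, start combining GAL80ts with the driver in case larvae die or tubules develop abnormally. Rear those flies at 18°C in the spare incubator, collect adults, then turn it to 29°C for seven days, shifting controls alongside. That takes about a month per batch once the stock exists.

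Run ten tubules each of knockdown, driver-only and UAS-only per day, using one sex and one tubule per fly. Three or four good days should reveal a substantial effect. Measure basal and then cAMP-stimulated secretion in the same tubules, since stimulation can expose a defect.

If knockdown is weak, try 29°C or add UAS-Dicer-2 for a long hairpin. I'd leave deGradFP as the fallback, because it needs a cytoplasmic tag, every channel copy tagged and more crosses. Guides and GeneSwitch can wait until after May.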